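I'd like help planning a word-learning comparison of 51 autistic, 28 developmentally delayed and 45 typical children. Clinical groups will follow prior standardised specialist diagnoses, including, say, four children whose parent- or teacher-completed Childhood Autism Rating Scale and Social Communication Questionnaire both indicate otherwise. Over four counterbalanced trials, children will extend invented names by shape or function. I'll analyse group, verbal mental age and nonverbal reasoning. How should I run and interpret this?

The readout is a choice between two objects, which can reflect a naming strategy but also guessing or a side preference. With counterbalancing, those alternatives give about 50% function choices, so a score near half does not by itself demonstrate attention to function. If autism had no effect, the groups should score similarly at comparable verbal and nonverbal ability.

The four discordant children could blur a real difference if their diagnoses were wrong. However, standardised specialist assessment is stronger evidence than parent or teacher ratings, which miss some autistic children and flag some delayed ones. Even if all four were misclassified, they would shrink the contrast between clinical groups by about 8% if all were in the autistic group, or 14% if all were in the delayed group. A true 20-point gap would remain roughly 17 to 18 points. Such mixing would not be expected to create a difference where none existed.

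The study can therefore run as planned, with all four retained under their diagnoses and one prespecified reanalysis omitting them, which should change little. Demonstrations should be scripted, with comprehension checked beforehand and no feedback on choices. Trial-level choices suit a mixed logistic model with a random intercept for child and terms for item, group, verbal mental age and nonverbal reasoning. More function choices in autistic children than in both other groups would support an autism-associated preference, whereas a similar shift in both clinical groups would point towards delay. Comparing each group with 50% then shows whether it favours either cue.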